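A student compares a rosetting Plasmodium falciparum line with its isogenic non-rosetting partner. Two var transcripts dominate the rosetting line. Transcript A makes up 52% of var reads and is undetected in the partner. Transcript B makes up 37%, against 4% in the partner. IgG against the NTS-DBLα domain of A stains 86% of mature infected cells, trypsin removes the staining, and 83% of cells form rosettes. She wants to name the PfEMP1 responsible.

Most people would first pursue A alone, since it is exclusive and its staining matches the rosette frequency.

**1. Why is that insufficient?**

It assumes one PfEMP1 per cell. If cells display two, selecting for the adhesin also enriches a passenger, which can pass both checks. B is abundant and enriched, so its low expression in the partner does not exclude it.

**2. What should she do?**

She should make NTS-DBLα from both variants together and measure binding to uninfected erythrocytes by flow cytometry, starting at 100 µg/ml, with rosetting and non-rosetting control domains. She should compare IgG against each for rosette disruption at 0.1–100 µg/ml, alongside irrelevant IgG. The adhesin is the variant for which staining, binding and disruption agree. Failing both functional tests points to a passenger.

**3. What if anti-B IgG also stains 86%?**

At least 0.86 + 0.86 − 1, or 72%, of cells react with both antibodies. Co-display has been seen in very few lines, so she should check for cross-reactivity using CIDR antibodies, cross-adsorption and two-color staining.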